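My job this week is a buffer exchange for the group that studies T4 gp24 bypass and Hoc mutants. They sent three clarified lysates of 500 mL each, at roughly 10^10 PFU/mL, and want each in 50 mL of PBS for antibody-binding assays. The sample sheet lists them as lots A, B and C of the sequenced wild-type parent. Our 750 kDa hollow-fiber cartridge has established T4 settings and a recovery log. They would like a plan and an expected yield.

Given what this group works on, I checked the genotypes first. When T4 lacks both gp24 and Hoc, it can lose infectivity in a hollow-fiber circuit even though the membrane retains it. For such a strain I would choose gravity size exclusion and pump it only after a pilot. These three lots are all wild type, however, with both proteins present. Our established process fits, and the log is a sound basis for the forecast. I will process the full lots as usual.

1. I will flush the clean cartridge, check its integrity and equilibrate it with PBS.
2. I will measure the first lot's volume and save a small input sample in the refrigerator.
3. Using our standard T4 flow and pressure, I will reduce the volume to about 50 mL, collecting the permeate.
4. I will exchange at constant volume with five volumes of PBS, or 250 mL, which should remove about 99% of freely passing broth components.
5. I will concentrate slightly further, drain the loop and rinse it with enough PBS to bring the product to 50 mL. The rinse recovers phage left in the tubing.
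6. I will titer the input, product and permeate in replicate on the same day.
7. I will log recovery as (product titer × product volume)/(input titer × input volume), then clean the system and repeat for the other lots.
8. I will store the products at 4 °C and ask the group to retiter before use.

Each lot starts with about 5 × 10^12 PFU, so complete recovery would give 10^11 PFU/mL in 50 mL. The figure I quote will be that ceiling multiplied by our usual logged recovery, and the same estimate serves for all three. Nothing in this delivery calls for a column or a separate pilot, so I am booking the rig.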